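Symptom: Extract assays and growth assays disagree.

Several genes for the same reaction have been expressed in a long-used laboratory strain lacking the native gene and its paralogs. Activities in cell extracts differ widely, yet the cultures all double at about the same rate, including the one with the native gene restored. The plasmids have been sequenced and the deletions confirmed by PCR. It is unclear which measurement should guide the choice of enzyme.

Likely cause: Something else in the host may be limiting growth. Once an enzyme supplies enough flux to reach that limit, extra activity has no visible effect. The native control meets the same limit, so matching it proves little. PCR at the deleted loci says nothing about the rest of the genome.

Check: Culture the original wild type alongside the host with empty vector and the host with the native gene, all in the assay medium. Determine µ from the exponential slope of ln(OD) versus time, then calculate recovery = µ(native gene)/µ(wild type). Recovering only about a third of the rate points toward the host. Treat that as a rough guide, because expression and plasmid load also matter.

Remedy: If recovery is poor, use Cas9 to introduce just the essential deletions into a healthy parent, ideally the production strain. Repairing one suspected lesion may leave most of the defect in place. Rerun the controls and then every gene. If recovery is good and rates remain tied, growth is probably insensitive to activity in this range, so choose using activity, product yield and by-products.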